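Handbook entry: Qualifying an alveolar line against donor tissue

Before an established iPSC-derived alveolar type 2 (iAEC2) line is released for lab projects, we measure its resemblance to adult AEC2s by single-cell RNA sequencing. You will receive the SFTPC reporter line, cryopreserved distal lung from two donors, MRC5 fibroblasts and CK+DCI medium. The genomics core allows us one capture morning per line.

1. At day −21, seed 5,000 sorted primary AEC2s with 50,000 MRC5 per 24-well insert in 100 µL of 1:1 Matrigel and medium. They need feeders in CK+DCI. Do not passage them, since that lowers SFTPC.
2. At day −7, plate iAEC2s at 400 cells/µL in Matrigel droplets, plus 10,000 per insert as a format control. They reach confluence about three times sooner, so starting together would overgrow them.
3. **Keep all benchmark iAEC2s feeder-free.** Within a week, MRC5 reduces their SFTPC and sends some into a KRT17-positive transitional state. Matching feeders therefore understates their resemblance to primary cells.
4. Feed everything CK+DCI on alternate days to keep the medium matched.
5. At day 0, add uncultured AEC2s from both donors as separate samples, because culture itself reduces maturity.
6. Sort live cells, taking EPCAM-positive cells from cocultures. Avoid reporter gating, which conceals drift.
7. Record the unequal feeders and durations, since both are confounded with cell origin.

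The feeder evidence is narrow and the dates are approximate. Pilot each line's growth, and check SFTPC and KRT17 after a week with and without MRC5.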